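A biochemist would naturally assume that a mutant made to stop ATP hydrolysis tells you about hydrolysis. But in yeast's origin recognition complex, the standard mutant also binds DNA poorly under stringent conditions, and hydrolysis gets blamed for both defects.

Likewise, replace all the aromatic residues in TDP43's disordered segments, and both droplet formation and RNA splicing suffer. Change only the phenylalanines, and droplets vanish while splicing largely survives. In both cases, the tool takes away more than its label says.

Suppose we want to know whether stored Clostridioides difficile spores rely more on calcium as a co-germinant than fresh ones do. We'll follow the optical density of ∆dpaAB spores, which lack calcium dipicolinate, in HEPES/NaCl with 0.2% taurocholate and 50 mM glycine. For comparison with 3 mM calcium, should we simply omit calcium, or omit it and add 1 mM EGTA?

The second option removes an ingredient wholesale to test one of its jobs. Any other job goes too, and the first inherits the blame. Here EGTA is our overbroad mutant. It would probably stall both batches, making both seem wholly reliant on the signal and hiding any difference between them.

That's because germination appears to need low-micromolar calcium, probably as a cofactor, far below the 0.2 mM that speeds it alongside glycine. Unlike residues, these roles have to be separated by concentration. So simply omit calcium, and leave the buffer untreated. In separate wells, titrate EGTA from zero to 50 µM for each batch. At the lowest blocking dose, typically near 5 µM, add back equimolar CaCl2, and test that calcium alone too. Rescue, without stimulation by calcium alone, supports a separate trace requirement.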